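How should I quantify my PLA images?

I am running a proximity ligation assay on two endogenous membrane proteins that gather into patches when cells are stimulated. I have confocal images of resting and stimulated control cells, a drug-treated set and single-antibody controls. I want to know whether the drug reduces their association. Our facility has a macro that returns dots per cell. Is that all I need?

Best answer: Export spot area and integrated intensity too. When proteins cluster, spots can grow without multiplying, so a flat count need not mean unchanged association. Run Fiji's Analyze Particles with one threshold, set from your single-antibody controls, and no watershed or tight size cap. For each cell, divide total positive area by count to get mean spot area.

Labs disagree on whether counts rise, for untested reasons, so check your own system. Before analysing the drug set, choose whichever of count, area and intensity most reproducibly separates your stimulated and resting controls.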